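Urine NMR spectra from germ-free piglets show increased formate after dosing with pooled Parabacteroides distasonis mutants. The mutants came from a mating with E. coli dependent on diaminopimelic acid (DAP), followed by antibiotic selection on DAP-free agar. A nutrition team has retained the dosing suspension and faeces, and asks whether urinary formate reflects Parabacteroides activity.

**1. Most people would first run Parabacteroides qPCR. Why is that insufficient?**

It cannot detect donor E. coli, which can survive selection, colonise the piglets and make formate.

**2. What should be tested?**

Plate the suspension aerobically with and without DAP. Regardless of growth, shotgun-profile faeces alongside germ-free, blank and donor-spiked controls. Verify positives through culture and donor markers.

**3. What if the donor appears?**

Describe a mixed exposure with both loads, and credit Parabacteroides only after reproducing the formate rise with a pure culture.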